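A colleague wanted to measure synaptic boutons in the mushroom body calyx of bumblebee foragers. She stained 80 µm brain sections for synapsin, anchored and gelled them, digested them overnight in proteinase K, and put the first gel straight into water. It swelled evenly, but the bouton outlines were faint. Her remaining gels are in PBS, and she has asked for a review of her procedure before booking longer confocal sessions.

Staining once and expanding directly is the usual route, but it relies entirely on the fluorescence that survives gelation and digestion. Swelling 3.3-fold then dilutes that remnant about 36-fold. Longer exposures cannot replace lost label.

She should stain the remaining gels again before expanding them. Although proteinase K cleaves epitopes, it can leave binding sites, perhaps newly accessible epitopes or fragments of the first primary.

After thorough PBS washes, she should repeat her primary at its original strength and duration. For synapsin, the recipe is 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum for two days at 4 °C. She should wash, apply secondary at 1:250 in PBS with 1% goat serum for two more days at 4 °C, wash again, and expand through six 15-minute water changes.

The gain can be substantial, but it has only been described qualitatively. She can check it against a once-stained gel from the same brain at matched settings and depth, with a control never given primary to reveal nonspecific binding.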